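To learn how well a liquid wets carbon, chemists deposit it on a thin carbon film and measure the droplets. At larger doses, ionic liquids can push the film aside. The droplets then sit on the support beneath, although the coating was complete when checked.

Biologists measuring hormone release from cultured gut glands have similar trouble. Magnesium-free buffer can loosen the glands, probably because their adhesion proteins need magnesium. Glands washed away leave a weaker signal, as if secretion had fallen. In both cases, adding liquid changes what is there to be measured.

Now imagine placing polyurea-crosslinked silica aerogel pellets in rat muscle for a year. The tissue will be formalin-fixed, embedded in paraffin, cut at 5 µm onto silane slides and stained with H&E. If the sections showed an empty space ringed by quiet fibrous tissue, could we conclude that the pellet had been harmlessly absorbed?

We could not, because here too a thin layer meets fresh liquids that may dislodge it before anyone looks. The aerogel corresponds to the carbon film, and the staining baths to the loosening buffer. A lost slice would exaggerate degradation, and any cells leaving with it would make the reaction seem gentler.

This material withstands embedding and cutting, yet readily lifts from silane, poly-L-lysine and Superfrost slides early in staining. The remedy here is to change the coating: on limited evidence, egg albumin-coated glass keeps it through H&E and coverslipping. Record each pellet's condition at retrieval, cut onto albumin, and inspect a trial slide before dewaxing and after coverslipping. Where gaps already exist, recut the block. If that is impossible, report the implant and any disrupted interface as not assessable.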